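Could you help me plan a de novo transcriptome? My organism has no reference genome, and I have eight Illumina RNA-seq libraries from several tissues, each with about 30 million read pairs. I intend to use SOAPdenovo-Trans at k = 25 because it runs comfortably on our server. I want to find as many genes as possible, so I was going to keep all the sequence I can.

The most valuable change is to trim harder. Keeping nearly everything suits Trinity and Trans-ABySS, which are the safer defaults, but with your assembler and k-mer it can cost about half the conserved genes you would otherwise recover. Residual errors or adapters probably disrupt the graph, though that is unproven.

Start by correcting the raw reads with Rcorrector. Correction does not replace trimming, so follow it with Trimmomatic, clipping adapters before applying SLIDINGWINDOW:4:15 and MINLEN:30. Hold those settings even if a quarter of your reads go.

Q15 is a starting point with narrow evidence behind it. Assemble the same libraries after both light and strict trimming, then compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back. If all three are poor, look for adapters before buying more sequencing.

Next, try k = 21 and multiple k-mers on the strictly filtered reads, alongside Trinity. Either can match or beat it, although multiple k-mers may reduce contiguity and accuracy.

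Finally, use all eight libraries. Try both pooling the reads and merging and clustering separate assemblies, and choose by complete and duplicated BUSCO genes.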